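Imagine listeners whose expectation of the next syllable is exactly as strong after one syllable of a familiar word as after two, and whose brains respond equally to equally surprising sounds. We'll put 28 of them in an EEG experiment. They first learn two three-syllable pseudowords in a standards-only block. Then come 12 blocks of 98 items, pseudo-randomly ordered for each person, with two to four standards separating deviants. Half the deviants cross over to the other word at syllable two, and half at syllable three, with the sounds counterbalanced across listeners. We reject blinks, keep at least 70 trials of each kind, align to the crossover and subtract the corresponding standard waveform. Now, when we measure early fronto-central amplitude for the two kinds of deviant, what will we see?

Each crossover violates an equally strong expectation, and the two kinds are equally frequent. Counterbalancing and subtracting the matching standard remove differences due to the sounds themselves. We might wonder whether one kind follows longer runs of standards, strengthening the prediction. But both follow runs of only two to four, ordered separately for each listener, so chance imbalances will be tiny across at least 70 trials per kind and 28 people, and will favour neither position.

We will therefore see a fronto-central mismatch negativity for both deviants, roughly 100–250 ms after the crossover, with the same amplitude at syllables two and three apart from sampling noise.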